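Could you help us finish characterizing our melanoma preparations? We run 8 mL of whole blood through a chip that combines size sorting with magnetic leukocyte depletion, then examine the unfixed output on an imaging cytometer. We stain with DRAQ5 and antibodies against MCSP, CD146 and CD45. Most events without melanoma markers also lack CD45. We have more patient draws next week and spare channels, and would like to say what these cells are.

Many may be bare nuclei, which can sort with cells while lacking the surface antigens for depletion and staining. They can be well ahead of erythroblasts, so extra antibodies alone could leave about half your background unnamed.

1. Most importantly, add fluorescent concanavalin A to label the nuclear envelope. Also add CD16 alongside CD45, glycophorin A, CD41 and brightfield imaging.
2. Titrate the lectin on intact cells and purposely isolated nuclei, since cell surfaces can bind it.
3. Remove melanoma-marker-positive events. Score those with just one class stain as bare nuclei (concanavalin A), leukocytes (CD45/CD16), erythroblasts (glycophorin A) or megakaryocytes (continuous CD41 with suitable morphology). Disregard CD41 specks from platelets.
4. Give each count divided by 8 mL and by total DNA-positive, melanoma-marker-negative events. Keep leftovers unclassified, as some could be tumor cells.
5. Check that the scored nuclei lack cytoplasm, and run healthy blood in parallel.

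You may account for over 90% of background. If you fall well short, recheck stains and gates first. These expectations have a narrow evidence base, patients vary, and the lectin cannot tell you how the nuclei originated.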